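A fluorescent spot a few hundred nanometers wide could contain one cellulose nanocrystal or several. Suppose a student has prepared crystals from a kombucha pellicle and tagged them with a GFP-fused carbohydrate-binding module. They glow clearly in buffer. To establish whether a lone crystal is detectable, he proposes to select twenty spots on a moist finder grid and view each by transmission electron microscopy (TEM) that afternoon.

The grid must dry between instruments, and retreating water can sweep the selected crystals into clumps elsewhere. Drying it beforehand would largely extinguish the GFP. The remedy is 1% gelatin, which anchors dispersed, fluorescent crystals without concealing them in TEM.

Add 2% gelatin to an equal mass of 0.002 mg/mL suspension. After 15 minutes at 45 °C, cool to room temperature, apply 5 µL, wait 2 minutes, and blot. Record fluorescence immediately, dry, and proceed to TEM without rewetting. Accept a match only when the surrounding pattern also agrees.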